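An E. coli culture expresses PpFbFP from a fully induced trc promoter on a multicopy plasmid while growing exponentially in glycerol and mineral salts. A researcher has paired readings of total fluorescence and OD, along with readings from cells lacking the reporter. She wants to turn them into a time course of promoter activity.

Let c be background-corrected fluorescence/OD. Protein is synthesized at rate p per biomass, a fraction f acquires flavin, and degradation (k) and growth (μ) deplete it:

dc/dt = fp − (k + μ)c.

Writing s for the slope of ln(c) gives c(μ + s) = fp − kc.

Only p reflects the promoter. In these conditions, PpFbFP fluorescence/OD can fall despite steady transcription, partly through degradation and possibly through shrinking f. One curve cannot separate these terms. Therefore use iLOV, grow an otherwise identical YFP strain alongside it aerobically, and attribute only shared trends to the promoter.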